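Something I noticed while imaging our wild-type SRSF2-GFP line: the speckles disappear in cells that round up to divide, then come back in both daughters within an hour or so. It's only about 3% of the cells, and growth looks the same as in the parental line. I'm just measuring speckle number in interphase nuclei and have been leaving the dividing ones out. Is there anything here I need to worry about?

No, that's normal speckle behavior. Speckles disperse as the nuclear envelope breaks down in mitosis and re-form in the daughter nuclei, and about 3% mitotic cells is ordinary for a growing culture. With growth matching the parental line, nothing here suggests a problem with the tag.

Leaving dividing cells out is right for an interphase measurement. Apply the same rule to every sample, using rounding or condensed chromosomes, rather than missing speckles, to decide what to exclude. I'd also skip obvious pairs of small, newly divided daughters, since their speckles may still be assembling. Any bright cytoplasmic dots late in division are probably mitotic interchromatin granules, which are also normal.

Put the exclusion rule in your methods and carry on counting.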